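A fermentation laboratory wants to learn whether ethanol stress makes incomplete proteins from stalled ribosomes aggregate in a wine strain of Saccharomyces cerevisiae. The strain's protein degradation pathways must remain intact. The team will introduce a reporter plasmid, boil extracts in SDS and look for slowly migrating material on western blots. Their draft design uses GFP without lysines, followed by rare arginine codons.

Start from what produces the signal: chains must escape Ltn1, receive CAT tails and become plentiful enough to aggregate. Removing lysines meets the first two conditions. GFP without lysines accumulates poorly, however, so a blot can show tails without aggregates.

It follows that the carrier must tolerate lysine removal. Use lysine-free, HA-tagged Protein A ZZ, stalled by hammerhead ribozyme cleavage of its mRNA. Check that stop-codon versions with and without lysines give similar bands. The evidence is qualitative and does not separate carrier from stall, so keep both and pilot them in this strain.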